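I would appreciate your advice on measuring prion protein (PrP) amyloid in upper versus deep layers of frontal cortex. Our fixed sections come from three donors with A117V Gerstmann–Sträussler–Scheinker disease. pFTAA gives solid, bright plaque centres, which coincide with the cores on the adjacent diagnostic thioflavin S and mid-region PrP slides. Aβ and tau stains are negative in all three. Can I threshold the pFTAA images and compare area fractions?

Your tissue is A117V neocortex, where pFTAA does label PrP plaques, and your diagnostic slides confirm that it reaches the cores. Trouble arises in F198S cerebellum, where the dye can leave cores dark and pick out a margin of probable Aβ. Your filled centres and negative Aβ stains show that this is not happening, so go ahead with thresholding.

1. Draw upper and deep cortical regions from the anatomy, omitting folds, tears and large vessels.
2. Acquire every image with identical settings, avoiding saturation.
3. Choose a cutoff using plaque-free background and an unstained section, which will reveal autofluorescence such as lipofuscin. Apply the same rule throughout.
4. Inspect a selection of masks to see that they follow the core edges.
5. Divide core area by sampled tissue area and multiply by 100 for each depth.

Compare depths within each person, treating the donor as the biological replicate. If you also present PrP antibody area, keep it as a separate measure, since it includes diffuse deposits. You have no reason to change dyes.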